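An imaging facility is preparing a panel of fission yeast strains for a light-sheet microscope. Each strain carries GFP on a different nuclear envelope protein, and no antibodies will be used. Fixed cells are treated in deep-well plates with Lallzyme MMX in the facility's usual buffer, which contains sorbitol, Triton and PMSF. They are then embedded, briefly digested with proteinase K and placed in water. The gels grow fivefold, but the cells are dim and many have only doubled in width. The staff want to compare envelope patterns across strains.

**Question 1. Why are the cells lagging behind the gel?**

PMSF is the first suspect. Lallzyme contains a weak protease that seems to help loosen the fixed cell interior. A minimal proteinase K treatment relies on this help, so inhibition leaves cells resistant to swelling. Rescaling the images cannot repair uneven expansion, and adding much more proteinase K endangers GFP. This explanation is inferred from limited evidence, so the staff should check paired wells with and without PMSF.

**Question 2. How should the samples be prepared to keep both size and signal?**

Remove PMSF to restore proteolysis, and protect GFP by withholding early detergent and quenching polymerization radicals.

Fix in 3.2% paraformaldehyde and 0.1% glutaraldehyde for 10 minutes. Rinse with PBS and then twice with pH 5.8 citrate/phosphate containing 1.2 M sorbitol. Give each well about 6 OD units in 1 ml of this buffer, adding only Lallzyme at 100 mg/ml, a dose to confirm for each lot. Incubate at 30°C for two hours.

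Rinse twice with PBS containing 1.2 M sorbitol, leave overnight in the same solution plus 0.1 mg/ml Acryloyl-X, and rinse. Embed with fresh glutathione at 0.05%, measuring carefully because 0.4% prevents setting.

Determine proteinase K activity from tyrosine released from casein, read with Folin reagent at 660 nm against standards. The nominal dose equals 3 U/ml divided by the active fraction. Apply it at 37°C for 30 minutes in 50 mM Tris, pH 7.5, 1 mM EDTA, 0.2% Triton X-100 and 1 M NaCl. Transfer to water.

**Question 3. What must be checked before strains are compared?**

Cells and nuclei should both be about five times wider. Small cells at the gel bottom suggest too little proteolysis, hourglasses indicate leftover wall, and fuzzy cytosolic edges suggest uneven swelling. Any change in wall treatment calls for a new proteinase K titration.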